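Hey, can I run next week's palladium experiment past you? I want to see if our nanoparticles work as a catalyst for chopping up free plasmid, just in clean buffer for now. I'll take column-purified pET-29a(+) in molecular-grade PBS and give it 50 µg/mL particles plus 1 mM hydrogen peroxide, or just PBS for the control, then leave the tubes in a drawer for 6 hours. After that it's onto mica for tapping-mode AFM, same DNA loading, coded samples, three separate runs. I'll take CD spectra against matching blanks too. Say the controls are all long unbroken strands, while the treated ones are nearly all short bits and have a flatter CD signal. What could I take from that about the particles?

The first thing I notice is that the treated tubes get both particles and peroxide, while the controls get neither. Could peroxide do this alone? It barely reacts with DNA directly and needs a redox-active metal or light to generate radicals. Trace iron in PBS could cause some nicking, but turning nearly every copy of a roughly 5.4 kb plasmid into short pieces takes several double-strand breaks per molecule, and therefore many more random nicks. With column-purified DNA, clean buffer and darkness, 1 mM peroxide for six hours should fall far short of that.

Next I wonder whether the particles could mimic cutting by binding DNA. If they carried it out of solution, the CD signal would flatten and fewer strands would reach the mica. That could account for some of the CD change, so I'd treat the spectra as supporting evidence. However, binding would give sparse fields, clumps or particle-decorated strands. It wouldn't readily produce abundant short pieces of DNA height from a preparation that otherwise looks intact.

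Then there is the word catalyst. At 50 µg/mL you have roughly 0.5 mM palladium, probably far more than the concentration of breaks, so this experiment doesn't measure turnover. Activating peroxide at the surface is a chemically reasonable explanation, although a contribution from dissolved palladium isn't excluded.

If you get that result, I'd conclude that your particle preparation promotes extensive fragmentation of free plasmid in the presence of peroxide, and that peroxide alone is a very unlikely explanation. I'd go ahead as planned. Peroxide-only and particle-only tubes would cheaply document the background and show whether peroxide is required. To claim true catalysis, you would then want recovered particles to keep cutting fresh DNA while their particle-free filtrate does little.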